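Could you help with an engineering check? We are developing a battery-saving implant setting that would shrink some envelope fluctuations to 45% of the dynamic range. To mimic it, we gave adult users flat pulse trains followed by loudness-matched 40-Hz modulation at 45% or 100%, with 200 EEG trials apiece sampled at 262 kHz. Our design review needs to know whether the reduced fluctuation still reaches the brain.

Recordings like yours arise from three sources: a brief cortical reaction to the switch, sustained neural following of the envelope, and the implant's electrical artifact. The brief reaction usually drops out below full depth despite continued encoding, so relying on it could condemn a workable setting. Base your review on the sustained 40-Hz steady-state response.

First, interpolate across every pulse in the unfiltered signal between Cz and the mastoid opposite the device.

Leftover artifact could falsely approve your design, so add five-minute, full-depth runs at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag, in degrees per hertz, divided by 360 is the delay in seconds. Accept 30–50 ms, and treat users with near-zero delays as unmeasurable.

Then apply Hotelling's T² to the real and imaginary 40-Hz Fourier coefficients from the modulated stretches at 45%. A result with p < 0.05 supports encoding, while a negative result leaves the question open. Evidence across devices is thin, and encoding does not guarantee perception, so include a listening test.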